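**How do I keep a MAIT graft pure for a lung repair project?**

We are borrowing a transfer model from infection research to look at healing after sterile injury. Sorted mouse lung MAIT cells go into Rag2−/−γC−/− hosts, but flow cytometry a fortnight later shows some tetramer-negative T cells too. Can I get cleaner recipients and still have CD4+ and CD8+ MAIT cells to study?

**Best answer**

Yes. Give your next hosts anti-CD4 plus anti-CD8, 0.1 mg each intraperitoneally, on days 2 and 5 only. Wait until at least day 14 before injury.

That sounds as though it would destroy the subsets you want. However, once the graft has expanded, expect CD4+, CD8+ and double-negative MAIT cells in roughly normal proportions, with overall frequency barely altered and conventional T cells undetectable. The reason is unknown and the evidence is narrow, so pilot it beside untreated recipients. Add antibody-only hosts to check for effects on healing.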